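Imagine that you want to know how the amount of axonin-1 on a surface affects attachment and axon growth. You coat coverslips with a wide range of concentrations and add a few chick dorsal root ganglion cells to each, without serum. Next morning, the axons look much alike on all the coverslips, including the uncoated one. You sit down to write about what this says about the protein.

Notice that axons grew on the uncoated coverslip. Cells apparently carpet glass with their own proteins, so your molecule could be working unseen. To find out, take glass patterned with gold nanodots and make everything between them nonstick with polyethylene glycol, or PEG. Tether axonin-1 to the dots by its membrane-proximal end, using a His tag and nickel-loaded linker. Now vary the known dot spacing to set density, and score attachment and length separately. Labs disagree about this background, so keep your bare control, and check that PEG alone holds essentially no cells.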